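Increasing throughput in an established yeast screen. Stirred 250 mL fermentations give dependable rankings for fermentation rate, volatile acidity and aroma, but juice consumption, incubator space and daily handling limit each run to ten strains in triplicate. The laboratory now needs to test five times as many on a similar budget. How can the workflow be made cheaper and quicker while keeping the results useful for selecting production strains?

Screen in small vials and reserve the 250 mL fermentations for finalists. Fifty strains in triplicate at 5 mL need just 750 mL of juice.

1. Use static 10 mL headspace vials vented with fine needles, keeping the usual juice, inoculum and temperature. Shaking adds oxygen and can scatter replicates and, with smaller fills, inflate acetate despite normal CO2 curves.
2. First confirm that ten known strains rank as before. The effect of shaking varies between labs, so check rankings and replicate agreement both static and shaken. If acetate rises above wine levels, reduce headspace or add water traps.
3. Randomise positions, include reference strains and evaporation blanks, and weigh twice daily into a spreadsheet.
4. Harvest promptly at dryness, since incoming air distorts acetate and aroma. Assay acetate and sugar in microplates, freezing sealed aliquots for aroma analysis of promising strains.
5. Confirm the best eight to ten at 250 mL, as aroma transfers least reliably.

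If handling still limits throughput, use duplicates in the first stage.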